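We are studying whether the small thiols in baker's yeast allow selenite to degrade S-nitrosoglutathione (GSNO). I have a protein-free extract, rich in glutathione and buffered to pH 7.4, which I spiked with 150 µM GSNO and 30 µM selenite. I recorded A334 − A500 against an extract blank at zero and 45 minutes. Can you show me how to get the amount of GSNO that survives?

Those two readings cannot separate surviving GSNO from material formed afterward. Thiols with this much selenite can generate products that absorb at 334 nm despite your correction. The signal may sink and then recover to a constant level, suggesting that half the GSNO survives when none does.

Set up a fresh sample, measure it before adding selenite, and then acquire a spectrum every half minute. Follow A = A334 − A500 to its smallest value and note the time. Estimate surviving GSNO as 150 µM × A_min/A_start. If absorbance subsequently increases, that is an upper limit. Check whether a 334 nm band is still visible at the minimum, and use a rise in unsubtracted A480 to recognize the products.

Cysteine in buffer finishes in about five minutes, but glutathione is slower and the timing in extract is uncertain, so record the full 45 minutes. An extract short of thiol may truly leave some GSNO. Omit selenite from one cuvette to measure background loss, and omit GSNO from another to see the products, without subtracting that trace.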